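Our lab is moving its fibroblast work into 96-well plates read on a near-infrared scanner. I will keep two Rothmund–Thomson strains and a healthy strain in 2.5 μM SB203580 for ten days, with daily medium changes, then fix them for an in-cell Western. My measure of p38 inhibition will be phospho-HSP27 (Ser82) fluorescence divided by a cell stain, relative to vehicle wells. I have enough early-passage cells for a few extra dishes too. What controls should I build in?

The control that matters most is a conventional total MK2 blot from those extra dishes. In Rothmund–Thomson fibroblasts, Ser82 phosphorylation can remain at full strength while p38 is blocked, probably because another kinase maintains it. Your healthy wells could respond nicely while the patient wells falsely suggest drug failure, and a different detector will not change that. MK2 is phosphorylated directly by p38, which slows its migration. You need a gel to see this.

1. Seed a vehicle dish and a drug dish for every strain, and feed them on the same schedule as the plates.
2. Lyse them with phosphatase inhibitors while they are young and dividing, since senescence can move p38 activation in either direction.
3. Prepare a marker for the shifted band by treating spare cells with 30 μM anisomycin for 45 minutes. Treat an inhibitor-free portion of that lysate with phosphatase to distinguish the shift from an isoform.
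4. Separate the 45–50 kDa region thoroughly, transfer, and probe for total MK2. Choose a loading control well away from it, such as vinculin. Your scanner can image the membrane.
5. Check that each vehicle lane has a doublet. If it does not, that pair is inconclusive.
6. Score p38 as inhibited when the upper band disappears and the lower remains. You can compare upper/(upper + lower) between lanes, although no cutoff has been validated. If the shift persists, check the stock and dosing.
7. Compare the plate signal with the blot, strain by strain, including wells stained for total HSP27. Use the plate assay to report inhibition only where the two agree.

Do not add more drug to dim wells whose matching lysate has lost the shift. Phospho-p38 staining is no substitute, because SB203580 blocks catalysis and that signal can even rise. The evidence for persistent phospho-HSP27 is sparse and qualitative, so let step 7 decide for your strains.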